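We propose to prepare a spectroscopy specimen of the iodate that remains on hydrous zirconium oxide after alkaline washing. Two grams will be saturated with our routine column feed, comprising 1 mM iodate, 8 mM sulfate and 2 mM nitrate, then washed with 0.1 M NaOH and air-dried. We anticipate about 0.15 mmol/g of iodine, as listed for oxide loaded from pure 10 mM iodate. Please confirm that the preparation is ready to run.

I'd revise it first. It expects a particular bound state to appear while altering the conditions known to produce it. A state that is hard to reverse isn't necessarily easy to form, and a weaker solution or a competing solute can leave it almost unpopulated.

Your routine feed makes both changes. It should put 0.1–0.4 mmol/g on the oxide, but the wash is likely to remove nearly all of that. You risk spending the instrument time on an almost blank specimen.

The oxide doesn't reserve 0.15 mmol/g, or any constant share, for resistant iodate. That residue follows concentrated, competitor-free loading and is mostly absent after dilute loading with sulfate, which plausibly competes for the same sites. Since you want the residue, saturate fresh oxide with pure 10 mM iodate, rinse briefly, and wash with 0.1 M NaOH until release is negligible. Expect 0.12–0.20 mmol/g to remain, and assay a portion for iodine before booking the spectrometer. Label the specimen with its loading conditions, because it won't represent a column run on your routine feed.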